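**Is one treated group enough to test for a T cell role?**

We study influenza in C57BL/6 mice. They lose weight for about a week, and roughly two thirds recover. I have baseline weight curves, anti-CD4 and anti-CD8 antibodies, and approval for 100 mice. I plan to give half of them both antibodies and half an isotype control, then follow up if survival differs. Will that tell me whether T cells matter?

**Best answer**

A survival curve reflects the balance of T cells clearing virus, injuring lung and restraining one another. Removing one subset can upset that balance more than removing both, so doubly depleted mice can resemble controls while either single depletion kills.

Run isotype, anti-CD4, anti-CD8 and both antibodies concurrently, with 25 mice each. That gives about 80% power for a fall to one fifth surviving. A fall to two fifths needs 70–80 each. Request a few extra mice to confirm lung depletion and preservation of the other subset.

Test each treatment against isotype by log-rank at 0.05/3, and compare combined with single depletions, also with correction. Keep depleting through recovery, weigh daily, and measure lung virus in survivors at about three weeks. Follow up any change in survival, recovery or clearance. Stop only when all three confidence intervals exclude effects you care about.

The reversal is known from one immunodeficient model, and in others combined depletion can be worst. Compare those three readouts across your four groups to see which applies.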